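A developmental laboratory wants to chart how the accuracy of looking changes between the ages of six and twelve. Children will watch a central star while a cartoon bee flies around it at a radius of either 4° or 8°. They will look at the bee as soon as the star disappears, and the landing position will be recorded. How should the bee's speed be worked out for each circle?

Human saccades to a revolving target land further inside the orbit as speed rises. Even well below the attentional tracking limit they fall short, so that limit cannot set the bee's speed.

Define gain g as amplitude divided by radius R. At f revolutions per second, the target travels at v = 2πRf. Now assume that gain depends on v alone, as it appears to, although rate plus radius does nearly as well. An approximate empirical curve is

g = 0.39 + 0.56 exp(−v/100).

Solving for speed gives

v = −100 ln[(g − 0.39)/0.56].

Accepting g = 0.85 yields about 20°/s, or 0.8 revolutions per second at 4° and 0.4 at 8°.

These are general human starting values, so check them across your ages. Pilot both circles near that speed, matching first linear speed and then rate, with stationary bees intermixed. Blank the bee at saccade onset and keep short saccades. Share one ceiling only if gain is acceptable and agrees at matched linear speed; otherwise set two. Since the derivation covers only amplitude, analyse direction separately.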